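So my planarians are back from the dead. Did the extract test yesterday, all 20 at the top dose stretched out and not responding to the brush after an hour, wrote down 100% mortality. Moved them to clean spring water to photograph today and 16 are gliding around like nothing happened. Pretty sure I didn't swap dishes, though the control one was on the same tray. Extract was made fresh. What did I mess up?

Most likely you only messed up the endpoint: they were paralysed, and clean water let them recover. Dead planarians usually start disintegrating within hours, so an intact, unresponsive worm may well be alive. A dish swap is less likely, and if your controls are all accounted for in their own dish, you can drop that worry.

Keep the original entry, but annotate it as 20/20 immobile at one hour and 16/20 recovered after transfer. Watch all 20 for another two or three days, since the last four may recover and the others may die late.

For the next run:

1. Label the dish bases, and use at least three dishes per dose, plus water and solvent controls.
2. Score worms as moving, immobile but intact, or disintegrating at 1, 4 and 24 hours.
3. After a fixed exposure, rinse twice, transfer to spring water and score again at 24, 48 and 72 hours. Count only tissue breakdown as death.
4. Run a parallel set in extract renewed daily to see whether continuous exposure kills them.

If your worms sat in the extract overnight, check whether they were already moving before transfer next time, because that would suggest the extract loses activity. Reversible paralysis is a useful result in itself, so film the brush test and the recovery.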